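# Conditioned medium can show lipid label transfer that a 0.4 µm insert misses

When you test whether cells pass lipid to one another without contact, you usually expect insert coculture and conditioned medium to agree. They can disagree. Colorectal cancer cells made dormant with oxaliplatin become fluorescent in medium from lipid-laden neutrophils whose lipids are labeled, yet show no detectable transfer from those neutrophils across a 0.4 µm insert. The insert alone would suggest that transfer needs contact or does not happen.

Test donor conditioned medium alongside your inserts. The evidence for the disagreement is qualitative fluorescence from this one pairing in vitro. Whether it extends to other cells, pore sizes or membrane materials isn't established. Inserts remain appropriate for testing freely diffusing factors, and an effect across one still shows that contact is unnecessary. Reactivation may still occur across an insert, so growth cannot stand in for lipid transfer.

In this pairing, extracted neutrophil lipids increase proliferation and lower senescence markers in the dormant cells. The fraction of conditioned medium above 30 kDa reactivates the cells, while the fraction below does not. Neither result identifies a carrier, since extraction bypasses natural release and that cutoff also retains albumin and exosomes.

One guess is that the lipid travels in microvesicles or budded droplets too large for the pores. Alternatively, conditioned medium may simply deliver more label, while the insert setup dilutes or adsorbs it. That label could also be leaked dye or debris from short-lived neutrophils, which would make conditioned medium the misleading arm.

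When the formats disagree, split one batch of labeled-donor medium. Apply it to recipients both unfiltered and after 0.4 µm filtration through the insert's membrane material, with matched volumes and times. In parallel, apply the final donor wash, and filtered and unfiltered probe-only medium. Try inserts with larger pores as well.

If the wash labels the recipients, fix carryover first. A clean wash does not exclude later dye leakage. If filtration removes signal from probe-only medium, suspect adsorption or dye aggregates. If filtration removes no signal, look at dose and timing. If only the donor medium loses signal, the label is on something the membrane retains, which could be large vesicles, droplets, debris or adsorbed lipid. Whatever the outcome, check donor viability and confirm transfer with an independent tracer, such as isotope-labeled fatty acid.

If all you have is a negative insert, test unfiltered conditioned medium before deciding that transfer is absent or needs contact.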